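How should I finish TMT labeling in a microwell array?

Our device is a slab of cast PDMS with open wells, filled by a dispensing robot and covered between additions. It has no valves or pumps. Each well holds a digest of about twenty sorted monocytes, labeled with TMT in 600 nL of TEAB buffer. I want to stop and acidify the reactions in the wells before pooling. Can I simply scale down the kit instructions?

**Best answer**

Swap the kit's hydroxylamine for Tris. Hydroxylamine followed by formic acid can cause bubbling and darkening in PDMS, and bubbles can displace your sample. Your wells expose the same polymer to those reagents as a channel would.

After an hour of labeling, dispense 200 nL of 200 mM Tris, pH 8, to reach 50 mM. Its primary amine consumes the spare tag. Cover and shake for a full hour, since the kit's 15 minutes may not suffice. Then add 800 nL of 10% formic acid to reach 5%, making sure the wells hold 1.6 µL. If you use acid-cleavable surfactant, allow 55 minutes at 40 °C. Pool and desalt on C18. You can keep your TEAB, because changing the quencher avoids the trouble even with that buffer present.

The evidence is qualitative and comes from one platform, so photograph blank wells after each addition. They should look as clear after acid as after labeling. Also add unlabeled peptide to a spare quenched well, and quench longer if it picks up tags.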